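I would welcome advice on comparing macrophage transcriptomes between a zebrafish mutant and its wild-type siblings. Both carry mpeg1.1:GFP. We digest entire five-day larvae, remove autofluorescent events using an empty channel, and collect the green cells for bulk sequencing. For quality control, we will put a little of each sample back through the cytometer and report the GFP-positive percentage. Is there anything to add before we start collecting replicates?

Your quality check uses the same marker as your selection, so it can look excellent while the tube holds several cell types. Metaphocytes, dendritic-like cells, neutrophils and NK-like cells have their own *mpeg1.1* expression, even at five days. Your empty channel will not flag them, and a mutation that alters their abundance will appear to alter macrophage genes.

Bring a second macrophage label, such as red *mfap4*, into both genotypes. Nobody should assume this solves the problem, so first sort three trial fractions: dual-labeled, GFP-only and total GFP. Assay *cldnh* and *epcam* for metaphocytes, *flt3* and *spock3* for dendritic-like cells, *mpx* and *lyz* for neutrophils, and *eomesa* and *gata3* for NK-like cells. Look for depletion by qPCR in the dual-labeled fraction, watching dendritic-like markers most closely because related myeloid cells may share *mfap4*.

Use single-cell sequencing or in situ hybridization to see what remains and which macrophages you lose. Then hold the gates constant. If no label validates, report a comparison of mpeg1.1-positive cells.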